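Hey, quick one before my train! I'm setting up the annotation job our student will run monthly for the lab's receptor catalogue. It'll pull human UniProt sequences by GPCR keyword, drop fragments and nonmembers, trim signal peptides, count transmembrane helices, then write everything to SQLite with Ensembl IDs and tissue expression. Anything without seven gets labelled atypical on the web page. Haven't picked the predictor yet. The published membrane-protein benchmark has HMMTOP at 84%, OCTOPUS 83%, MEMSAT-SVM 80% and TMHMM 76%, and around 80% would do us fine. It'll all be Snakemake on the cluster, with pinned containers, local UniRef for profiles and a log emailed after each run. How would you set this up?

I'm asking myself what those percentages would mean for a catalogue containing only GPCRs. A general membrane-protein benchmark averages across different architectures, potentially including many easy proteins with one or two helices, and it may score something other than exact helix count. You need all seven found in one particular superfamily, so neither the ranking nor the roughly 80% accuracy necessarily carries over, though results on how well they transfer to GPCRs differ between labs.

There is a physical reason to expect a difference. GPCR helices contain conserved polar residues and prolines, and the seventh is often only weakly hydrophobic. A predictor can miss it, merge neighbouring helices or count a hydrophobic loop. Because roughly half of human GPCRs are related olfactory receptors, one systematic mistake could repeat across hundreds of entries. And since nearly every complete GPCR really has seven helices, your atypical list would probably consist mostly of prediction errors.

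The other risks look covered. Trimming signal peptides removes a common source of an eighth helix, while dropping fragments and nonmembers removes most legitimate departures from seven. Local UniRef makes OCTOPUS and MEMSAT-SVM practical, and roughly 800 sequences a month is manageable on a cluster. Pinned containers will keep the software stable, although a consistently wrong count would still produce a clean log.

I'd keep your Snakemake and SQLite design and add one step before choosing the predictor. Have the student run all four on a few dozen human GPCRs with solved structures, spanning the classes and including olfactory receptors, using native sequences trimmed as in the pipeline. Pick whichever most often places exactly seven helices correctly, and publish the atypical label only if it meets your 80% target there. I'm fairly sure that choosing HMMTOP from the headline score risks missing that target, but those figures can't tell me which tool will win.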